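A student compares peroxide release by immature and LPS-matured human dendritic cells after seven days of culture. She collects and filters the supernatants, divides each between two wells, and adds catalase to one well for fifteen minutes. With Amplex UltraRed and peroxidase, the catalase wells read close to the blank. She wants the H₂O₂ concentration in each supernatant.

Question 1: When can catalase lower medium peroxide yet raise intracellular oxidant signal?

Answer: This can happen when living monocytes differentiate with it for days, apparently because they increase their own oxidant production.

Question 2: Could that have happened here?

Answer: No. The enzyme touched only filtered supernatant, so no cells could adapt to it.

Question 3: How should she proceed?

Answer: She should read the lost fluorescence as H₂O₂ in the usual way, subtracting each catalase well from its partner and converting the difference with a standard curve prepared in matching medium.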